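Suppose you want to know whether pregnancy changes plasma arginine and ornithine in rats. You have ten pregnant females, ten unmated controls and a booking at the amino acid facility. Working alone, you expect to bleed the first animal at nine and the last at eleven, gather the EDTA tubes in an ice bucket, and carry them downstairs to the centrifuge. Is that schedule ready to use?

I would bring the centrifuge upstairs. In mice, whole blood chilled for about two hours can yield plasma with under 20 µM arginine and over 150 µM ornithine, even after a clean draw. That amounts to losing some four fifths of the arginine, probably to arginase in the tube. The evidence is preliminary, and it does not tell us whether rat blood changes as fast. But you have not shown that ice protects your samples either.

So space out the animals and spin each tube the moment it is filled. Quick-freeze the plasma, log the elapsed time and keep it at −80°C. Ask the facility to remove protein promptly on thawing, because the enzyme can also be present in plasma.

If you must batch, test that first. Divide blood from several pregnant and several control rats, and compare immediate separation with the full two-hour wait. Batch only if the shift is small relative to the pregnancy effect you hope to detect. Falling arginine with a matching rise in ornithine is your warning.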